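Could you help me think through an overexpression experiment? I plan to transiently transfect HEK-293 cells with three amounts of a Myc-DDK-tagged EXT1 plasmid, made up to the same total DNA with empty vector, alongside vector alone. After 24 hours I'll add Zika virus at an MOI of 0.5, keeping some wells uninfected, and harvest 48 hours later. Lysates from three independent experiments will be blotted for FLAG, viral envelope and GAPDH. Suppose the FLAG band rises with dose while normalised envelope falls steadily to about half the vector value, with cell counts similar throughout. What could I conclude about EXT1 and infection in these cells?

A rising FLAG band confirms that you achieved graded EXT1 expression, and envelope falls in step with it. Similar cell counts and GAPDH normalisation make cell loss an unlikely explanation.

Could transfection itself be stressing the cells or switching on antiviral defences? To produce this trend, that effect would have to grow with the EXT1 dose. However, every well, including the vector control, receives the same total DNA by the same procedure, so any response to DNA or reagent is already in your baseline. What varies across the series is how much EXT1 the cells make.

At an MOI of 0.5, 48 hours allows more than one round of infection, so the blot reflects entry, replication and spread together. Identifying the affected step would be a follow-up experiment.

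Provided the trend holds across your three experiments, you can conclude that EXT1 overexpression suppresses Zika infection in HEK-293 cells in a dose-dependent manner, as measured by envelope protein, with a reduction of about half at the highest dose.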